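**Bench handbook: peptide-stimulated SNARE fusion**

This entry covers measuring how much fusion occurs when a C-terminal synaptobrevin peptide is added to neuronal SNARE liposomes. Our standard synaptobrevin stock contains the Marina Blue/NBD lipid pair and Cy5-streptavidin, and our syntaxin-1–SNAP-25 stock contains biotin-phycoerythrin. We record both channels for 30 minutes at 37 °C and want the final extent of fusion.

1. Also prepare liposomes with all probes exchanged between populations, because both signals can depend strongly on their placement.
2. Match corresponding batches for size, lipid concentration, protein incorporation and probe spectra, since mismatches could imitate that dependence.
3. Run both pairings together from independent preparations, with 5 µM external streptavidin. Repeats and leakage protection cannot expose the problem in one pairing.
4. Report each pairing separately. If they disagree beyond preparation variability, quote neither, nor their average, as fusion extent, because neither is necessarily right. If they agree, calibrate before quantifying.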